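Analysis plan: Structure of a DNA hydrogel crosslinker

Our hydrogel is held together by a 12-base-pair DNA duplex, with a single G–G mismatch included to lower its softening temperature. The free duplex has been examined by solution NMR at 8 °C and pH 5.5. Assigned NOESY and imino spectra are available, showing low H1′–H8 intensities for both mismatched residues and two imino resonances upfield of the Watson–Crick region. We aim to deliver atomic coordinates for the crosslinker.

**Working hypothesis.** We will treat the mismatch as a Hoogsteen pair interconverting between syn–anti and anti–syn. The anti base donates from its imino to its partner's O6 and from its amino group to N7. The syn imino faces solvent.

**Rationale.** Routine calibration would classify both residues as anti, because syn normally gives an approximately tenfold stronger H1′–H8 NOE. Slow to intermediate exchange can erase that contrast through broadening. The iminos are also ambiguous, since carbonyl-bonded and exposed protons can both appear upfield under our conditions.

**Existing data.** We will search for broadened aromatic and NOESY signals and additional iminos from adjacent pairs. Broadened intensities will be excluded from distance calibration. If the flanks are symmetric, the two mismatch iminos will be assigned to states, with both residues contributing to each. Otherwise, we will allow for unequal populations.

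**Primary test.** One mismatched residue will be replaced with the deoxy form of N1-methylguanosine. Unable to donate an imino bond, it should settle into the syn position and stop the interconversion. The syn-favoring 8-bromo analogue is our fallback. We will record aromatic carbon–proton correlations and assign syn where C8 lies roughly 4 ppm downfield of helical anti values and the H1′–H8 NOE approaches the cytosine H5–H6 reference.

**Acceptance criterion.** Methylation must eliminate the syn imino while leaving the anti imino and all others nearly unchanged. If changes spread through the helix, we will not treat the analogue as representative of the crosslinker.

**Coordinates.** Each orientation will receive its own refinement, without the shortened C1′–C1′ separation of purine–pyrimidine Hoogsteen pairs. The trans α and γ torsions and C3′-endo sugar allowed for syn residues in RNA will not be forced on this DNA.

**Limitations.** Trapping has been demonstrated in few duplexes, all short and mildly acidic, although crystallography and other NMR work support the geometry. Our model remains provisional until these tests succeed.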